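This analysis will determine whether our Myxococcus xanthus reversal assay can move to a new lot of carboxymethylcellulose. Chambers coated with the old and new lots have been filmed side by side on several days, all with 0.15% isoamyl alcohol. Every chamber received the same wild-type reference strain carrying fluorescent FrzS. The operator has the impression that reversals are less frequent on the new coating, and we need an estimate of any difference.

The natural first choice is to compare frequencies at the standard dose, and we will do so. That approach can mislead when cells lack a brake such as the FrzE receiver, because strong stimulation can then suppress reversals, probably through excess signal. Our cells have the brake intact and receive their usual plateau dose, so no genetic rescue test is needed. We will divide reversals confirmed by FrzS pole switching by tracked time, pair the lots by day, and report the difference with its confidence interval. A reproducible decrease will be read as a coating effect.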